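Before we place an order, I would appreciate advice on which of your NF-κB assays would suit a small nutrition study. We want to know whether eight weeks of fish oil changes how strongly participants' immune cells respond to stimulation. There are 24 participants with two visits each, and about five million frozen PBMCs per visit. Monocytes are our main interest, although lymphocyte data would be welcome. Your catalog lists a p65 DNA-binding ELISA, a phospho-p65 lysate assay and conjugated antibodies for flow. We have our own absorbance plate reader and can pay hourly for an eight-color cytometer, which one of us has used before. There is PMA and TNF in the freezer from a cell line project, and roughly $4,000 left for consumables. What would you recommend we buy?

I'd buy the conjugated flow antibodies, plus some LPS. Flow measures monocytes and lymphocytes separately in the same tube and fits your cell numbers. Both plate assays average across all cells, so a change in monocyte percentage between visits could look like a fish oil effect.

These are rough budget allowances to check against current prices:

1. Allow $1,200 for IκBα and phospho-p65 (Ser529) antibodies in bright colors such as PE and Alexa Fluor 647, for about 200 tests each after titration.
2. Allow $1,100 for CD14, CD3, HLA-DR and a fixable viability dye. Confirm that the clones tolerate your permeabilization method, as methanol damages some epitopes.
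3. Allow $600 for fixation and permeabilization buffers, compensation beads and polypropylene tubes, which limit monocyte sticking.
4. Allow $200 for ultrapure LPS as your monocyte stimulus. PMA gives little monocyte response in this assay at 30 minutes, and bypasses the membrane receptors fish oil may affect.

That leaves about $900 for repeats and roughly 10 to 12 hours of cytometer time.

Pilot on spare PBMCs first. Rest thawed cells for one to two hours, then try 0.1, 1, 10 and 100 ng/mL LPS for 15 and 30 minutes, using one serum lot throughout. Choose a dose giving about half the maximal response, since saturation can hide a modest dietary effect.

For the study, run vehicle, that dose, 100 ng/mL LPS and your PMA at about 50 nM, which provides the lymphocyte response. PMA alone should activate NF-κB in essentially all T and B cells at 30 minutes, so you needn't buy ionomycin, but confirm this on thawed cells in the pilot. At 500,000 cells each, you need two million per visit, leaving room for thawing losses. Process both visits from each participant together, and choose one primary outcome beforehand, such as monocyte IκBα loss at the lower dose.

If flow proves impractical, my fallback would be a TNF ELISA on supernatants after four to six hours of LPS, ideally adjusted for monocyte numbers. The phospho-p65 lysate assay is better suited to purified monocytes, and the DNA-binding ELISA to studies with enough cells for nuclear extracts.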